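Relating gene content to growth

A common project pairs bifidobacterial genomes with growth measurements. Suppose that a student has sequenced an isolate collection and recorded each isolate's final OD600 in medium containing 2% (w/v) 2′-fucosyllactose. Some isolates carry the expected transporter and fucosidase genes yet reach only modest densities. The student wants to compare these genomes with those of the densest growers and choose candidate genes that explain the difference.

Every phenotype in this comparison comes from a single, high sugar concentration. Yield can crest and then decline as oligosaccharide increases, leaving the value at 2% short by nearly half. A capable isolate may therefore sit in the wrong group, sending the student after a genetic defect that does not exist.

The groups must be checked first. Grow the modest isolates and a known utilizer at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, with equal inocula, constant medium strength, and lactose and sugar-free controls. Collect curves in biological triplicate for about 72 hours to capture any second growth phase. Locate each peak by plotting blank-corrected final OD against concentration, and verify it in a separate run.

Next, rescreen the collection near the peak and at a second concentration. Report the concentrations, peaks, reassignments and shortfalls, calculated as 1 − (OD at 2% / peak OD). Only then compare genomes.

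The decline is sparsely documented, and its cause is unresolved. No common multiplier can repair the original table, and some isolates may prove modest at every concentration.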